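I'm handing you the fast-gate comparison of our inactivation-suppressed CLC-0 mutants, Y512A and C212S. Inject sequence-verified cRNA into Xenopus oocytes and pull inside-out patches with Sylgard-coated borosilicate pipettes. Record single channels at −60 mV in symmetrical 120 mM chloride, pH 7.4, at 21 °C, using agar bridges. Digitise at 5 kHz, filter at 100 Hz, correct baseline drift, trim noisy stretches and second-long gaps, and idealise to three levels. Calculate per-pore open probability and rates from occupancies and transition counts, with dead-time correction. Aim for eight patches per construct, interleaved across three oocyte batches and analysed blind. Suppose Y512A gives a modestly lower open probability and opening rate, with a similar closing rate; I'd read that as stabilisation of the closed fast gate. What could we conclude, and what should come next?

Your interpretation requires that time assigned to each current level reflects only the two fast gates. Filtering at 100 Hz hides events shorter than roughly 2 ms, but fast-gate dwells here should last roughly ten to tens of milliseconds, so dead-time correction should cope. Fixed chloride and pH, with agar bridges, make solution effects and voltage offsets unlikely explanations.

The zero-current level is less secure, because it collects both coincident fast-gate closures and closures of the common slow gate. Suppressing inactivation does not guarantee that the common gate never shuts, and the two mutations need not suppress it equally. Trimming second-long gaps removes long closures, but any lasting tens or hundreds of milliseconds remain and are counted as two closed fast gates.

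If Y512A has more of these, the extra closed time would lower its calculated open probability and opening rate. The closing rate would change little, because a few additional transitions barely affect the count per unit of open time. That is exactly your proposed result, and it could reproduce across every patch and batch.

The recordings can separate these explanations. Independent fast gates give binomial occupancies and a single exponential distribution of zero-level dwells, with an exit rate twice the per-pore opening rate. Common closures should add excess zero-level occupancy and perhaps a second dwell component, while sparing transitions between the two conducting levels.

For now, I would conclude only that Y512A spends more time nonconducting. I am confident the ambiguity is real, though unsure which explanation will win. Next, I would make one addition, reanalysing both constructs without relying on the zero level: estimate opening from one-to-two-pore transitions and closing from the reverse, then compare the predicted zero-level occupancy and dwells with those observed. If slower opening persists, relative stabilisation of the closed fast gate is supported. If it disappears and excess zero-level time remains, residual common gating is more likely.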